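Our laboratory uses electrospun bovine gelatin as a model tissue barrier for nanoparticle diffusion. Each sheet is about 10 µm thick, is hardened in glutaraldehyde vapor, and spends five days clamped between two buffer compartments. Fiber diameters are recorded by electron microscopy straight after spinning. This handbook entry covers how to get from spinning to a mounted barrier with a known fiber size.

Always build these sheets on a thick, disposable mat of polyvinylpyrrolidone (PVP) fibers. The vapor is humid enough to fuse bare gelatin, even in a frame, and milder treatment costs stability. PVP appears to absorb the moisture, turning into a film while the gelatin stays fibrous.

1. Lay down about 175 µm of PVP so that the absorbent layer greatly exceeds the gelatin. Begin with 10% w/v PVP (1.3 MDa) in ethanol at 5 mL/h and 10 kV, near 30 °C and 20% relative humidity.
2. Spin gelatin straight onto it, calibrating thickness against dispensed volume. Keep the stack in a desiccator, because both layers attract water.
3. Measure about 100 gelatin fibers to provide a baseline.
4. In a fume hood, enclose the intact stack over 25% glutaraldehyde for 90 minutes at room temperature. Shorten this only if the sheets still last five days. Hold chamber volume and mat area constant so that batches are comparable.
5. Image both faces of an offcut and repeat the measurement. Accept separate, unthickened fibers above a continuous film. That film is collapsed PVP and calls for no change of chemistry.
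6. Clamp the stack dry, with gelatin facing the donor compartment. The backing carries the thin sheet but cracks if bent sharply. Keep water and ethanol away until it is clamped, since either removes the support.
7. Immerse it to dissolve the PVP, which would otherwise obstruct diffusion.
8. Quench leftover aldehyde with 2 M glycine for four hours, wash twice in buffered saline, and equilibrate in the assay medium.

Evidence for this procedure is limited, and how much the backing helps is unknown. Process a sheet without PVP in your first batch to find out. If backed gelatin fuses, drier or thicker PVP is a sensible but untested remedy.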